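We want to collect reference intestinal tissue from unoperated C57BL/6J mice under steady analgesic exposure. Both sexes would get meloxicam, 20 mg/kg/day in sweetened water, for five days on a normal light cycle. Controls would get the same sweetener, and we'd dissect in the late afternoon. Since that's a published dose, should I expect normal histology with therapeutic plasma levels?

Best answer: Sweetener effects won't confound the comparison, as both groups receive it. Look instead at the word "steady". A dose stated per day says nothing about its timing, and something consumed in bursts and cleared within hours can overshoot and undershoot in the same day.

Mice load up while drinking overnight, then lose meloxicam with a half-life near 2.3 hours. Separately, this regimen is known to inflame the stomach and intestine. Your reference set could pair damaged tissue with low plasma readings, misleadingly implying that slight exposure caused the damage.

So expect afternoon levels mostly below the estimated therapeutic range despite full intake, and gut lesions, with a risk of serious illness especially among females. Choose another drug or route with your vet. Carprofen is a reasonable candidate, but before banking tissue, check plasma as each lighting phase ends and examine several stomach and small-intestine sections in both sexes. Lesions are patchy, and healthy-looking mice can have them.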